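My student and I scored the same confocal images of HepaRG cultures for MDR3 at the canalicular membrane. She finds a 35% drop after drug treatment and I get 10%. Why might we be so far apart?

Most likely you are choosing different canaliculi to measure. If one of you picks them by MDR3 signal, those that have lost the most transporter get overlooked, and the drop shrinks. HepaRG cultures add to this, because hepatocyte islands vary and their borders with the biliary-like cells are a judgment call.

I would check these in order:

1. Selection may differ. Define canaliculi from an independent channel, such as F-actin or ZO-1, with MDR3 hidden, and include every one that meets agreed criteria.
2. Your outlines or planes may differ. A wide region includes subapical vesicles, so internalized MDR3 still counts as membrane. Agree on one band width and one rule for choosing planes, and avoid maximum projections.
3. Background handling may differ. A fall from 100 to 65 is 35%, but with 250 units of background left in, it is exactly 10%. Subtract background the same way, using the raw files.
4. You may be calculating different things. Integrated intensity falls when canaliculi shrink, even if mean intensity holds, and a membrane to cytoplasm ratio also responds to cytoplasmic changes. Choose one measure and average per well, then per experiment.
5. Knowing the treatment can sway either of you, especially when scoring by eye. Have a colleague code the filenames.

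The quickest test is to take about five control and five treated images, swap your saved regions, and each run your usual calculation on the other's set. If the result follows the regions, the cause is selection or outlining. If it follows the person, it is background or arithmetic. If you did not save regions, redraw them on this subset and keep them in Fiji's ROI Manager.

Then write down the rules and both rescore blind. If you still disagree, use an automated mask from the independent channel, or restain with phalloidin if you lack one. Report canalicular number and area too, since the drug may alter the structures themselves.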